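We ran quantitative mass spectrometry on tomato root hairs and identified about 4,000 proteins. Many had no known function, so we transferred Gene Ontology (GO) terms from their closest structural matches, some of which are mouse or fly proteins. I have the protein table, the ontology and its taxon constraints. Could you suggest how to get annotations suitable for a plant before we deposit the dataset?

Build your vocabulary upward from terms with experimental support in any green plant, adding plant-only terms and all ancestors. Deleting forbidden branches would cost you real root biology: epidermal cell fate specification is curated for root genes, although its ancestor, epidermis development, has been marked as absent from plants.

Wherever a constraint conflicts with your set, read the underlying annotations. Keep real plant processes, reject apparent predictions carrying manual evidence codes, and recompute the ancestors. Replace each transferred term outside the set with its most specific allowed ancestor on every upward path, depositing these as hypotheses beside the original.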